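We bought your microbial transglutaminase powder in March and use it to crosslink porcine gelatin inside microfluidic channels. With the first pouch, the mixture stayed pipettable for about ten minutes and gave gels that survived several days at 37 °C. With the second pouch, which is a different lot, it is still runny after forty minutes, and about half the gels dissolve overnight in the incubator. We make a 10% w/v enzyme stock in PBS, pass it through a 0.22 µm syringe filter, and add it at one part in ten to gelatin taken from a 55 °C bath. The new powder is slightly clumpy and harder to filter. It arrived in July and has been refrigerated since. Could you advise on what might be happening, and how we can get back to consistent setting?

The second pouch most likely has reduced activity from moisture or summer shipping heat, and poorly dissolved enzyme may also be lost on the filter. Gelatin at 55 °C makes this worse by inactivating the enzyme.

Make fresh stock, mix gently for 20 to 30 minutes at room temperature, spin it down and pass the supernatant through a low-binding PES filter. Cool the gelatin to 37 to 40 °C before mixing.

Compare filtered and unfiltered stock in small tubes at 37 °C. If only unfiltered stock sets promptly, filtration is responsible. If both are slow, try double the enzyme as a stopgap, and send us both lot numbers so we can look into a replacement.

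Store the powder airtight with desiccant, and let it reach room temperature before opening.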